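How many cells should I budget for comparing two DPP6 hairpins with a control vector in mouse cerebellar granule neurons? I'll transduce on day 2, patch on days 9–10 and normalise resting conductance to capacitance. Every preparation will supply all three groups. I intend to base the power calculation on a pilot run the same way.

**Best answer:** Differences between preparations are covered, since each contributes to every group.

However, you'd be estimating an effect in cultures that haven't finished developing, and an unfinished process makes capable material look poor. Mouse stem-cell models of the blood-brain barrier seem leaky on the two-day schedule used for many human ones, though they tighten in about a week, for unknown reasons.

Your pilot would likewise understate the knockdown effect, so you might budget for far too many cells or abandon a working hairpin.

Granule neurons are still changing at days 8–10, and DPP6 knockdown does much more at about two weeks, probably because they have matured. Neither normalising nor matching ages recovers that signal, and nobody can give you a correction factor. Move both pilot and experiment to days 14–18 after plating. Confirm that controls fire repetitively, with stable resting potential and input resistance, and calculate your sample size from those recordings.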